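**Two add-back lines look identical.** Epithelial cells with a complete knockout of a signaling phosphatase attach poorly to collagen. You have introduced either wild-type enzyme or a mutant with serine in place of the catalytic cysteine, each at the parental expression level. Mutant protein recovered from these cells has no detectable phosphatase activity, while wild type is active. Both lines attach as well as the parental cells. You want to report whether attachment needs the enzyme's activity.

Calling this inconclusive because only one mutant was tested would discard a sound result. A lone catalytic mutant is ambiguous when it fails to rescue, since the substitution might have damaged conformation or partner binding along with catalysis. That outcome calls for disabling the enzyme through other mechanisms and domains.

Your mutant rescues, so there is no failure for hidden damage to explain. It also lacks the catalytic nucleophile, was assayed from the relevant cells, and has no endogenous enzyme to assist it. Proceed with the ordinary comparison.

1. Quantify attachment in independent experiments, including knockout cells carrying empty vector.
2. Calculate fractional rescue as (mutant − empty vector) / (wild type − empty vector), and give its confidence interval.
3. Present expression and activity beside the attachment data.

Report that the protein supports attachment and that its phosphatase activity appears dispensable under these conditions. You do not need a larger mutant panel for that statement. Limit it to attachment, because other functions of the same protein may require catalysis.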